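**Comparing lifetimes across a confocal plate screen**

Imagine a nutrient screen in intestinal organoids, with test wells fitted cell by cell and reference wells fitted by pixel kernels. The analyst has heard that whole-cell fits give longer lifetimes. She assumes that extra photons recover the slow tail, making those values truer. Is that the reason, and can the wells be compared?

A quick hit list could credit nutrients with an analysis offset. Whole-cell means do run longer in healthy retinal pigment epithelium. Better tail sampling is only a candidate explanation, as is excluding border light, and the offset doesn't establish which value is truer.

Laboratories' findings diverge, and counts and algorithm can matter, so fit several wells both ways and split recordings to assess repeatability. Then score the plate with one method at comparable counts. Unless single-cell fits repeat well, average components per image and compare organoid cells by phasor coordinates.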